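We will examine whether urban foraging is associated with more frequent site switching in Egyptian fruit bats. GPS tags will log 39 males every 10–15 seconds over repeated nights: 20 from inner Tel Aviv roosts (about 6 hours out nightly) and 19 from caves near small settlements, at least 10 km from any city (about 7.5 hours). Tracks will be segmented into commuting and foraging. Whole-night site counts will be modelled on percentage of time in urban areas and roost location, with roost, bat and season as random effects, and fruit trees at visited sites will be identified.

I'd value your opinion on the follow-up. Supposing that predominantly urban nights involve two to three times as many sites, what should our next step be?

Before building on that result, I want to check that more sites really means more switching. Whole-night counts depend on time spent out, but the city bats are out for about 6 hours against 7.5, so two to three times as many sites would become roughly 2.5 to 3.75 times as many per hour. Commuting could offset this by eating into rural foraging time. To erase even a twofold difference, though, rural bats would have to forage for only about three hours, leaving four and a half for travel and rest. That seems unlikely, and the segmented tracks will show it directly.

I also wonder whether buildings could scatter GPS fixes enough to split one site into several. Errors of metres to a few tens of metres could blur neighbouring trees, but doubling the count would require the average visit to be split into two distinct places. With fixes every 10–15 seconds, stray points should be easy to distinguish from real flights and sustained stops, so I would accept the association.

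That leaves me asking why they switch. City trees might be smaller or more contested, forcing bats to leave sooner. Alternatively, varied plantings might let them assemble a mixed diet. These explanations predict different sequences of visits. Depletion should often send a bat to the nearest suitable tree, even of the same species, whereas diet mixing should make it pass that tree for something different.

My next step would therefore be to test whether switching buys dietary diversity. I would combine your tree identifications with a map of available fruiting trees, then compare species visited per night with simulated routes having the same number of stops and similar flight distances. Any rural-roosting bats that enter towns would provide a useful comparison within individuals. More species than availability predicts would support active diet mixing, which I would confirm from droppings. Otherwise, I would turn to crop size and competitors at departure.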